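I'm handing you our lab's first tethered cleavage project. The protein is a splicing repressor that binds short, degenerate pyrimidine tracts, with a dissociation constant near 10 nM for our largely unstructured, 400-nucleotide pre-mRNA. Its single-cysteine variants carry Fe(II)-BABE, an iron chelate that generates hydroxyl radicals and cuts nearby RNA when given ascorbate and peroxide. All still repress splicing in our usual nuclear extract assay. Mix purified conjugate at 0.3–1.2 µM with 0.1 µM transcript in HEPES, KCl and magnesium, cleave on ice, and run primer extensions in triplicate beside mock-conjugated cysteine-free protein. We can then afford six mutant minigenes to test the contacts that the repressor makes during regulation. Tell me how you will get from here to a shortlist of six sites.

The six minigenes are meant to test contacts made during repression, so the question is whether a strong cut in the purified mixture identifies such a contact.

The tether could distort binding, but all variants still repress, which makes serious distortion unlikely. RNA folding could bring distant nucleotides near the iron, but the transcript is largely unstructured. Stray iron and natural reverse transcriptase stops are covered by the mock conjugate.

Occupancy is harder to dismiss. The mixture contains three to twelve proteins per transcript, at 30 to 120 times the dissociation constant. The best site should be full at the lowest dose, leaving enough protein across the series to load much weaker ones. Short, degenerate pyrimidine tracts will occur many times in 400 nucleotides, and here they are exposed, with nothing competing for them. In extract, other proteins cover many such tracts, other RNAs absorb repressor, and partners may stabilise particular placements. The purified map therefore risks showing everywhere the protein can sit. Those cuts would be reproducible and absent from the mock, so neither triplicates nor subtraction would expose them. Intensity would not rescue the ranking, since it also reflects tether geometry.

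Lowering the protein concentration would pick out the tightest sites, but these need not be the regulatory ones. The more direct route is already available, because the conjugates work in extract and primer extension can read one transcript in a crude mixture. Extract may weaken cleavage through radical scavenging and peroxide breakdown, so it should be dialysed to reduce glycerol and thiols, and a wholly blank lane cannot be read as absence of binding.

The shortlist should therefore come from cleavage in nuclear extract. Complexes will be assembled under splicing conditions at the lowest conjugate dose that clearly represses, then chilled and cleaved in triplicate beside the mock. Neighbouring cuts will be grouped and assigned to the nearest plausible pyrimidine tract. The six tracts with the most consistent signal above mock in repressing extract go into minigenes, with mutations placed in the tracts themselves.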